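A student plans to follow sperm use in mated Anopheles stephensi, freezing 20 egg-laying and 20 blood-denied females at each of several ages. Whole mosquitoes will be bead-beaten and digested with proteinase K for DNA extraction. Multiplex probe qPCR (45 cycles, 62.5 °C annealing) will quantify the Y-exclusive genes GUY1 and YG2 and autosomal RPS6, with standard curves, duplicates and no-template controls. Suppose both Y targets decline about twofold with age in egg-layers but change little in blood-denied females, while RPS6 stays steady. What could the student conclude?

Let's ask what could supply Y sequence in a female. Stored sperm are the obvious source, with about half carrying a Y, but they sit amid a huge excess of her own DNA, and 45 cycles could reveal off-target amplification. To fool us, though, that would have to satisfy two separate primer and probe sets, then halve only in egg-layers while RPS6 stays steady. That is very unlikely. A constant background would actually shrink the apparent decline, and virgin females would measure it better than no-template controls do.

What about male scales or mating residue? We'd need these to rival the hundreds or thousands of Y-bearing sperm in a spermatheca, and to be lost selectively by egg-layers. Surface traces should be much smaller than that.

Could blood feeding impair extraction or PCR? A general twofold loss would pull RPS6 down too, and it doesn't fall.

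So we can reasonably conclude that stored sperm fall by about half over successive egg-laying cycles, while age alone causes little loss. Use during laying is the likeliest explanation. We are counting sperm DNA, however, so we haven't measured viability or separated sperm used in fertilization from other losses accompanying feeding and laying.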